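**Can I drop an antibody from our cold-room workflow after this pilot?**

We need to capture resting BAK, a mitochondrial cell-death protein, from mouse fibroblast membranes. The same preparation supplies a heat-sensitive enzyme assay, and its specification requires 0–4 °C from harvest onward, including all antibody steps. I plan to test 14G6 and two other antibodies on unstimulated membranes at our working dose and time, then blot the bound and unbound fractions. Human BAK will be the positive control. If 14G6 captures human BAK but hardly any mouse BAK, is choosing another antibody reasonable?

Yes, it is. Your pilot reproduces the conditions under which the antibody would have to perform, so poor recovery is a valid reason to pass it over.

An ice-only test misleads when the question is whether 14G6 can act on mouse BAK at all. In fibroblast membrane blocking assays, it works on human BAK after a cold pre-incubation but requires 30 °C to bind and inhibit mouse BAK efficiently. Someone surveying species reactivity on ice could therefore wrongly call it human-specific.

You are asking which reagent captures enough protein without ever exceeding 4 °C. Whatever the reason for a weak cold signal, and however well a warmed sample performed, you could not use a warm step in this workflow. Adding one to the pilot would leave your choice unchanged.

Run the three antibodies cold, as planned, and compare the share of mouse BAK that each recovers. If 14G6 does badly, record it as unsuitable for mouse BAK capture in your 0–4 °C procedure and take the best candidate that meets your recovery needs.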